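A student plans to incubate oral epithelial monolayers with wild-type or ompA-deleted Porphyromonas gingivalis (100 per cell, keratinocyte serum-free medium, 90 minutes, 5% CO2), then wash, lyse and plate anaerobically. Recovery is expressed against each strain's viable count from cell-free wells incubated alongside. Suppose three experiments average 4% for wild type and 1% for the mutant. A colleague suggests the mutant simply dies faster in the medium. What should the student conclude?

Your colleague's concern is reasonable in principle, since P. gingivalis is an anaerobe spending 90 minutes in oxygenated medium, and losing a major outer membrane protein could make it more fragile. But look at the denominator. Each strain is compared with its own survivors after the same time in the same medium. If half the mutant bacteria died, both the cell-associated count and the reference count would roughly halve, leaving the percentage unchanged. Faster death in the medium is therefore already accounted for, and the cell-free counts will show whether it happens at all.

To escape that correction, the loss would have to be specific to the wells containing cells, for example through epithelial antimicrobial peptides or the lysis step. It would need to remove about three quarters of the mutant relative to wild type to explain the whole gap. That is possible, but a short incubation and gentle lysis make it a less likely explanation than reduced attachment. Giving the reference bacteria the same lysis treatment would cover the handling part.

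Assuming the difference is consistent across the three experiments, you should conclude that deleting ompA reduces viable association with oral epithelial cells about fourfold, and that poorer survival in the medium does not explain it. Call it association, because without an antibiotic protection step you count attached and internalised bacteria together. The result supports a contribution of OmpA to that interaction, whether as an adhesin itself or through its effects on the bacterial surface.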